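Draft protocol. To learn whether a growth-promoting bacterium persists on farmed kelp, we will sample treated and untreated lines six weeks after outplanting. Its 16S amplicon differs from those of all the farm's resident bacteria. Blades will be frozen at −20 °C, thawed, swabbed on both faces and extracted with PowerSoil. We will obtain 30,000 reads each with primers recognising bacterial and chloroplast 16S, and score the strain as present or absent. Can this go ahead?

Comments. Confusing the strain with a native relative is the obvious risk, but its distinctive amplicon deals with that.

What concerns me is a search for something rare, gathered by friction from tissue that the detector also registers. Broken tissue probably contributes its own template, and each observation spent on that is one fewer chance to find the target. Here kelp chloroplasts would take part of the 30,000 reads. A strain persisting at low abundance could be scored absent, and a useful treatment abandoned.

Revise the recovery first. Swabbing harms surface cells, whereas washing and separating the bacteria can lower chloroplast reads even from frozen kelp. Methods also shift taxon abundances, so recovery of this particular strain needs confirming.

1. Shake 1.5–5 g of blade in sterile phosphate-buffered saline with 1% detergent–enzyme biofilm remover for two hours, at 25 °C and 180 rpm.
2. Remove algal fragments at 300 × g for 15 minutes.
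3. Pellet the supernatant at 10,000 × g for 10 minutes at 4 °C.
4. Replace the bead-beating soil kit, which can carry more chloroplast DNA, with QIAamp Fast DNA Stool. For kelp, put inhibitor removal ahead of yield.
5. Pilot on triplicate freshly treated pieces, with blanks, and proceed if the strain is detected consistently and chloroplast reads are low.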